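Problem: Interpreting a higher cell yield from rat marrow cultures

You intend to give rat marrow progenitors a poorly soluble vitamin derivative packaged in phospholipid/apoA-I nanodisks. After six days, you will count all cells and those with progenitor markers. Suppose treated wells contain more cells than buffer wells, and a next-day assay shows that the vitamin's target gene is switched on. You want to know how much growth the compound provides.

A quick report would assign the whole increase to the vitamin derivative, although the treated wells also received disks.

Possible cause: The carrier preparation may be adding cells. In sorted mouse LSK marrow progenitors, empty disks increase total and absolute LSK numbers over six days. They do so with no measurable β-catenin rise at 24 hours, which shows why an early signaling assay cannot clear a carrier. Whether rat cells respond similarly needs checking in your culture.

Action: Make compound-free disks in parallel from the same materials. Run them beside loaded disks and buffer for the entire six days. It is sensible to match the disk doses and keep any leftover detergent equal. Obtain total and absolute progenitor counts, since an unchanged percentage can hide an expanded population.

Interpretation: A consistent gap between empty disks and buffer shows that the carrier preparation is active. Whichever way that comparison falls, use the empty-disk wells as your baseline and assign the compound only the growth above them.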